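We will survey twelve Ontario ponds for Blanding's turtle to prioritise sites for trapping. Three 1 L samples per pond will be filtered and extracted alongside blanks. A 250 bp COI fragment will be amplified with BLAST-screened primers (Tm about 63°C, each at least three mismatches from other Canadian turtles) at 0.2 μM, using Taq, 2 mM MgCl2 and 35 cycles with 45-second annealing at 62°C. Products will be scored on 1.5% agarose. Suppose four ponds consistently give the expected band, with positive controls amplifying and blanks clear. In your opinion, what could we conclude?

My first question is whether something other than Blanding's turtle could give that band. Painted and snapping turtles may be much more abundant in these ponds, and their COI would yield the same length of product if the primers bound it. Three mismatches can be tolerated under permissive conditions, especially away from the 3′ end. Here, though, annealing is only about a degree below the matched Tm, primer and magnesium concentrations are ordinary, and both primers are mismatched. Three mismatches should cost each primer roughly 5–15°C of stability, so cross-amplification from dilute pond DNA in 35 cycles seems unlikely. An unrelated organism missing from the database would need to match both primers at the right spacing, which is also unlikely to explain consistent bands.

Then I consider contamination. It would have to recur in samples from the same four ponds while sparing the blanks processed alongside them. That is a poor fit for stray laboratory DNA.

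The negative ponds deserve more caution. Turtles can be sparse and shed little DNA, three litres samples a pond thinly, and humic substances can inhibit Taq even when a separate positive control works. Missing an occupied pond is quite plausible, although that does nothing to weaken the positives. Spiking negative extracts with a little target DNA would reveal inhibition.

I would conclude that Blanding's turtle DNA is very likely present in those four ponds, indicating current or recent use, and I would trap there first. Sequencing a product from each would be cheap confirmation for a formal occurrence record, but prioritising them needn't wait for it. The bands don't tell me how many turtles there are, and I would record the other eight ponds as having no detection, without treating them as unoccupied.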